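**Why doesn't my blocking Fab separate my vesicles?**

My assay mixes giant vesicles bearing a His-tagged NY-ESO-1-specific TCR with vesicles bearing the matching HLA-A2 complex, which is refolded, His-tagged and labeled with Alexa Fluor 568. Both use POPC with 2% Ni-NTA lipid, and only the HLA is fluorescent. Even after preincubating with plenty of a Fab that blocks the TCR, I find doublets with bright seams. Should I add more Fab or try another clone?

**Best answer**

Before changing the Fab, leave out the TCR vesicles entirely. Your doublets may consist of two HLA vesicles. Labeled, refolded class I complexes can hold such membranes together and pile up in the seam, and blocking the TCR would not stop that. Being absent from lists of homophilic proteins doesn't make HLA inert.

Keep your usual HLA loading and measure background-corrected mean intensities. Then take seam / (free rim 1 + free rim 2). A seam twice as bright as either rim scores 1 and is merely two membranes. If HLA scores higher while a membrane dye stays around 1, you have self-binding. Check three or more preparations, with CD2 alone as a negative and CD2 against CD58 as a positive.

Now put a separate lipid dye in the TCR vesicles and redo the block, sorting doublets by their partners. A working Fab should reduce HLA–TCR enrichment while leaving HLA–HLA seams.

Only one lab's evidence supports this effect, and the cause is unknown. To investigate, try fresh size exclusion, mostly unlabeled protein and a density series. Self-binding alone doesn't mean your batch is ruined.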